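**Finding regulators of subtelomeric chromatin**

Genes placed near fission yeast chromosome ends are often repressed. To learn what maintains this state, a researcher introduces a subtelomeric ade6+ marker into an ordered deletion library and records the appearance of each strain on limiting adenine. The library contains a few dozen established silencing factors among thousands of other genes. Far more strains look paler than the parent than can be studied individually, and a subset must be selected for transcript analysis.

Pigment and adenine-independent growth report on the same gene, yet they are not equally informative when silencing is only partly lost. At pericentromeric repeats, white colonies and vigorous growers are similarly good candidates, whereas moderate growers are several times likelier than pink colonies to lack a recognised silencing factor. Working down a colour ranking thus lengthens a list quickly while adding few established genes.

Instead, transfer the entire library in quadruplicate to minimal agar without adenine, together with the parent and strong and mild silencing mutants. Read the plates when the mild mutant clearly exceeds the parent. Divide colony sizes into large, moderate, marginally increased and parental, and select all large and moderate strains. A red strain that qualifies stays on the list, and pinkness alone earns no place.

The evidence for this practice comes from a single insertion site, so a subtelomeric marker needs its own check. For every colour class and growth class, divide the number of established silencing genes by the number of strains. Confirm that growth gives the richer intermediate class, and lower the cutoff if established genes continue below it. These fractions only approximate accuracy, and some strains identified by colour alone may be real.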